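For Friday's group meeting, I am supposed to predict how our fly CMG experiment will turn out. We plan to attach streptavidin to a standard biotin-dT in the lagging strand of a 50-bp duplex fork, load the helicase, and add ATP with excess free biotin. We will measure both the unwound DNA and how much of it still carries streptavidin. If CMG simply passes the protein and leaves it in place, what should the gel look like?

I should propose loading CMG first and changing the attachment before predicting anything. As planned, harmless passage could look like both stalling and eviction.

A streptavidin-type protein already on this fork during loading can cost about half the unwinding. Separately, free biotin leads to streptavidin loss from standard biotin-dT in duplex DNA, even without CMG. Product lacking streptavidin would therefore prove nothing about displacement.

I'll ask for a PEG4 spacer and a label on the modified strand. To test retention, I'll expose the duplex to biotin at the assay's temperature and duration without helicase. Testing the single strand won't do, because streptavidin stays on it.

CMG will get two hours on bare fork at 37°C in ATPγS, followed by saturating streptavidin, then ATP and biotin for 10 minutes at 30°C. Matching bound fractions with and without free biotin will confirm timely binding. I'll include a pre-bound lane too, though the spacer may remove its deficit.

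For the revised assay, I'll predict that simple passage gives about the bare-fork yield, with streptavidin still on the product.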